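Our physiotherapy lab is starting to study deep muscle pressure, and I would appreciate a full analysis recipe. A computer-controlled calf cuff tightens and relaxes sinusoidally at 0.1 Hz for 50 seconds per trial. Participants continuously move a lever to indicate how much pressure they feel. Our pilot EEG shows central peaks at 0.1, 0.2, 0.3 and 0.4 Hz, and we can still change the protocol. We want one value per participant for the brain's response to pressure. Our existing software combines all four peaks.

Use 0.1 Hz alone by default. Continuously rating such a slow stimulus can add harmonics with little effect on the fundamental, so your software could credit the cuff with activity caused by the lever task. The evidence is limited and comes from heat and sound, which makes the first step the most important.

1. Record identical cuff cycles with and without rating. Set the high-pass filter no higher than about 0.02 Hz.

2. Look through the waveforms for short deflections, for example as the cuff begins to grip. Anything that recurs each cycle can produce peaks without a true slow oscillation.

3. Remove these transients identically in both conditions. Call the trial s0, and apply a 0.5-second moving mean to get s1. Pass s1 through a 2-second median filter and then a Gaussian filter with a 1-second full width at half maximum to get s2. Keep s0 − s1 + s2. Adjust the windows to your deflections, staying well short of ten seconds.

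4. Fourier transform all five cycles of each cleaned trial without padding. Average log power across trials to get L(f), using an average reference and electrodes chosen beforehand, such as Cz and its neighbors.

5. Your bins are 0.02 Hz apart, so each person's value is L(0.10) − [L(0.08) + L(0.12)]/2.

6. Take each trial's phase φ at 0.1 Hz and compute the coherence, |mean(exp(iφ))|.

7. Test whether the values exceed zero across participants and whether coherence exceeds that of random phases with the same trial count. If either test fails, report no reliable response. Harmonics cannot stand in for it.

8. Compare the two conditions at each of your four frequencies. Include a harmonic only if it is still present without rating, and estimate it from those runs.

If you cannot collect the control runs, list the harmonics separately as possibly task-related and label the 0.1 Hz result provisional.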